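Fragment mapping is meant to locate where an enzyme attaches phosphate to a protein. Researchers make pieces in bacteria and see which get labelled. But a piece can stay blank while a smaller one inside it labels well, possibly because the larger misfolds.

Binding tests can mislead too. Beta-spectrin, a scaffolding protein, barely grips one partner after its first domain is removed. Trimming one further helix gives strong binding, probably by exposing the site. Each time, surplus material conceals an ability.

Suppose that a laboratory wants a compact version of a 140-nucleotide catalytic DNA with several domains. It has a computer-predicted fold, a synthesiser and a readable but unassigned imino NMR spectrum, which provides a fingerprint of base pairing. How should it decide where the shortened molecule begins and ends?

This too means judging pieces whose edges might sabotage their contents. The counterpart of spectrin's extra helix would be a strand cut from its partner and free to pair wrongly. One spoiled fingerprint could get a useful region discarded.

Limited evidence from RNA shows that the native fold can return with deeper cuts, and hang on one or two end nucleotides that prediction and chemical probing overlook. DNA may behave similarly. To find out, shorten both ends ten nucleotides at a time, watching for new and missing peaks. Continue past failures, cutting the ends unequally, then explore promising boundaries nucleotide by nucleotide. Choose the shortest piece with the core fingerprint and no added peaks, and test its catalysis.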